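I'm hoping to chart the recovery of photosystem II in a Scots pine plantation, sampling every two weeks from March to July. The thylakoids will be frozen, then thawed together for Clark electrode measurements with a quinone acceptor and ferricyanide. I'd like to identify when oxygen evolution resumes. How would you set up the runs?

Start every run at zero oxygen. Thawed pine thylakoids can consume oxygen in the light despite acceptors, especially in early spring, so air-saturated buffer can hide working photosystem II and make recovery look late. Dark subtraction cannot fix that.

Bubble nitrogen through the buffer and acceptors to zero, then add the thylakoids. Another 8–10 seconds of bubbling is a workable way back to zero. Stop the gas, seal and illuminate for 60 seconds. Treat all dates identically, and plot the yields as net values, since evolved oxygen could feed uptake again.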